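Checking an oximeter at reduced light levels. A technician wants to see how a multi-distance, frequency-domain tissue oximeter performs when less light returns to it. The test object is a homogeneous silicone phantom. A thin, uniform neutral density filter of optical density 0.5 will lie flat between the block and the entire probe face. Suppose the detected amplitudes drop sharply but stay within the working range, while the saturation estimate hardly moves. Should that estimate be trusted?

Yes, this is how the instrument should behave. It works from slopes against source–detector distance. A uniform filter multiplies the amplitude at every detector by the same factor, which adds a constant to every log amplitude. The line shifts downward while its slope, and hence the saturation estimate, barely changes.

More care is needed when an overlying layer is thick enough to form part of the sampled volume, as millimetres of fat do. In the rectus femoris of lean athletes cycling to exhaustion, thicker fat goes with smaller saturation falls even though shorter and longer detector pairs agree. Comparisons between people therefore require fat thickness at the probe site.

On this bench, the block is the same throughout and its only covering is a thin absorber, which is just the case that the slope calculation handles. The technician should record amplitude and saturation with and without the filter, note the difference, and accept the filtered estimate without any correction for layering.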